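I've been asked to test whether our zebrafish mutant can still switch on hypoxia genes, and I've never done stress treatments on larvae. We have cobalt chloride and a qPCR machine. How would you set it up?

I'd treat mutant and wild-type sibling larvae with cobalt at 3 days post fertilisation and compare their induction of HIF target genes. Run a wild-type pilot first, because cobalt responses vary with conditions.

1. For the pilot, try 0, 1, 5 and 10 mM cobalt chloride in E3 at 28.5 °C, sampling at 6 and 24 hours. Choose the mildest treatment giving clear induction with normal heartbeat and touch response. Avoid phosphate-buffered medium, which precipitates cobalt, and collect the waste, as cobalt is toxic and carcinogenic.
2. Set up four groups: wild type and mutant, each untreated and treated. Use 10 to 15 hatched, stage-matched larvae in 4 mL per well of a six-well plate, and repeat with at least three independent clutches.
3. If mutants come from a heterozygous incross and look normal, process larvae individually and genotype each from a tail piece before pooling.
4. Rinse briefly, anaesthetise and homogenise thoroughly in TRIzol. Work quickly and consistently, and exclude dead larvae. DNase treat, then reverse transcribe equal amounts of RNA, around 500 ng.
5. Measure egln3 (phd3), usually the strongest HIF readout, plus igfbp1a, vegfaa and ldha. Normalise to eef1a1l1 and rpl13a after checking that they stay stable. Avoid gapdh, which can respond to hypoxia. Include no-RT and no-template controls.
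6. Test the genotype by treatment interaction on ΔCq values with a two-way ANOVA. Look at untreated levels too, because a raised baseline can masquerade as poor induction.

If cobalt makes larvae sick before it induces much, switch to DMOG, starting around 100 µM with a matched vehicle control. It inhibits the prolyl hydroxylases and is often a cleaner inducer.

Both chemicals stabilise HIF without lowering oxygen, so confirm your result with real hypoxia if you can borrow a chamber. About 5% oxygen for 6 hours in pre-equilibrated medium is a reasonable start, and harvest immediately afterwards. Do this even if the mutant responds normally, since cobalt also causes metal and oxidative stress, which might induce some of these genes by another route and hide a defect. With cobalt data alone, report the result as a response to cobalt.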